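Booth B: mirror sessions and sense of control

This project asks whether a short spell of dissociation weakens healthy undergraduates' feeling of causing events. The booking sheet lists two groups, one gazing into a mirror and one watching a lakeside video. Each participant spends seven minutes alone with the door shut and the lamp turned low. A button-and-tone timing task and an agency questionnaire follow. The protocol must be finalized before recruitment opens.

The lakeside group is watching passively, alone, in low light. Those conditions can raise depersonalization/derealization (DPDR) at average and high trait dissociation, concealing perhaps half of the mirror's effect on timing, though that fraction is uncertain.

1. Make reading the control, because it seems to leave DPDR largely unchanged. Show a popular art history article under identical booth conditions and ask participants to read until stopped. Retain the video only as a third arm.

2. Administer the trait scale on a separate day to keep it independent of the induction.

3. Record DPDR and absorption individually at entry, after the activity, and after the task, since even reading can increase absorption.

4. Keep the task prompt and brief, as effects can wear off in roughly ten minutes.

5. Analyze state scores as condition × time × trait with repeated measures. Contrast reading with both inducing arms, then video with mirror, to separate induction from its strength.

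6. Examine readers' DPDR across trait levels. This control is not well established, and a rise would make a null inconclusive.

7. Keep both agency measures, because high dissociators may report low agency even after reading.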